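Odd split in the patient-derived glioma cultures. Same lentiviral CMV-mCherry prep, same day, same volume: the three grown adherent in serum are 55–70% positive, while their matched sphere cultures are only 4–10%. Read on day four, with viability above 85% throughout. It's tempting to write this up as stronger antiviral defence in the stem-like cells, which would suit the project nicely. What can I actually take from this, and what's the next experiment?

You can say that this vector gives fewer mCherry-positive cells under sphere conditions, but you can't yet attribute that to antiviral defence. Cell state, medium and geometry all differ, and fluorescence reflects both delivery and expression. I'd consider the explanations in this order.

1. Access and dose are the best bet if the spheres were intact. Virus mainly reaches the outer layer, and equal volumes don't mean equal virus per cell. Dissociating and counting fixes both.
2. CMV may be weak or silenced in the stem-like cells, so transduced cells score as negative. EF1α or PGK usually helps.
3. The medium may interfere, especially if it contains heparin, which can inhibit transduction and neutralise polybrene. Leave it out during exposure.
4. The cells may really differ, through slower cycling, less LDL receptor (assuming VSV-G) or antiviral restriction.

Next, dissociate all three pairs with Accutase and transduce equal cell numbers in the same heparin-free, serum-free medium for about six hours, then return them to their usual media. Compare CMV and EF1α vectors at three doses, such as MOI 0.5, 2 and 10, titred on the same reference line. Include intact spheres and, if possible, sphere cells attached to laminin. Read fluorescence on day four and vector copies per genome by qPCR or ddPCR around day ten, once plasmid carryover has faded.

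If the gap closes after dissociation while intact spheres stay low, it was access. If both improve, suspect medium or dose. Similar copy numbers with less CMV signal point to the promoter, and you could check that now if you still have the original cells.

Fewer copies with both vectors would suggest a real block at or before integration. Try the same vector with an envelope that uses another receptor: if that closes the gap, the steps after entry work and the block is probably specific to VSV-G entry. That is also when I'd measure LDL receptor, proliferation and interferon-stimulated genes, and test for rescue with ruxolitinib pretreatment or knockdown of a candidate restriction factor. A selective rescue in the sphere cells across patients would support your idea, although some stem cells express these genes independently of interferon, so a negative ruxolitinib result wouldn't exclude it.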